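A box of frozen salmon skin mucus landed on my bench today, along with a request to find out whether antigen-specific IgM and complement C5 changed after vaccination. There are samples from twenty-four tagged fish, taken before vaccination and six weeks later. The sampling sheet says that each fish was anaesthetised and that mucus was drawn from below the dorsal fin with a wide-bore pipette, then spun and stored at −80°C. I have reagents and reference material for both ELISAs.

The main thing is to put each fish's two samples on the same plate, so that differences between plates cannot pass for changes over time. I will run duplicates, negative controls and a reference dilution curve for both proteins.

Does the collection call for any extra work? It would if the mucus had been blotted up. Wipes, gauze and cotton can hold back particular proteins, and a material that suits IgM may lose C5. In that case I would compare split mucus with and without each material. But the sheet says these samples were pipetted. They never passed through an absorbent, so there is no such loss to measure, and I can use the same tube for both assays.

I will thaw the samples on ice, read their concentrations from the curves and multiply by the dilution factors. Anything above the curve gets diluted further and repeated. For each protein I will subtract each fish's starting value from its six-week value and report the average change with a confidence interval.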